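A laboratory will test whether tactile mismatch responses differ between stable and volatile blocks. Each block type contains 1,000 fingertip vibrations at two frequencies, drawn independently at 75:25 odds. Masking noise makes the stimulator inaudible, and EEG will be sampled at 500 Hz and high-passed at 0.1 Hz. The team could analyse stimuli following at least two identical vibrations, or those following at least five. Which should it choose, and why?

**Model answer.** The obvious concern, that stimulator sound could evoke an auditory mismatch, is removed by the masking.

The choice is really between many acceptable observations and a few ideal ones, for a question about an interaction. Stricter selection may strengthen the response in each observation, but it makes every average noisier. An interaction suffers especially, because it sums the variances of four averages and is usually smaller than the effect that it modifies.

A minimum run of k gives about N(pᵏq + qᵏp) deviants, where N is the number of stimuli and p and q are their probabilities. Here that means about 188 per block type for two, and 60 for five. With equal trial noise and comparable numbers of standards, the strict rule has about 1.8 times the measurement error. In gently filtered auditory EEG, 60 trials per cell show mismatch clearly but can miss its dependence on volatility. The team therefore risks wrongly declaring touch insensitive to context. This remains a suspicion, since tactile predictions may build at a different rate.

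The team should prespecify two identical predecessors as its primary rule in all blocks, with the third vibration of each run as the standard. It should count the cells in its real sequences and confirm in pilot recordings that short runs evoke a mismatch. Matching run lengths across block types will test whether local repetition explains any difference. Finally, it should retain five as a sensitivity analysis. A substantially larger effect there would suggest that long runs matter for touch, whereas a similar effect with a wider interval would support the choice of two.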